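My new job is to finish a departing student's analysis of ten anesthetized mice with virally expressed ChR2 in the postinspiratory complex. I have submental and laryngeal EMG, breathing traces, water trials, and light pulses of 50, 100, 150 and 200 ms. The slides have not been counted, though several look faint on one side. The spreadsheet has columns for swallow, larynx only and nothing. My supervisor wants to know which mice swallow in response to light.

I need a fourth column. It would be easy to assume that the faint animals just lose their submental bursts, but sparse, unequal expression can activate both muscles in the wrong order. Calling that a swallow overcounts, and filing it under larynx only hides it.

I will subtract submental peak time from laryngeal peak time, first confirming positive lags in each mouse's water trials. Then I will regress burst length on pulse length by mouse and pattern.

Events with a positive lag that outlast short pulses and give a flat slope are swallows, even if small. Clear paired bursts with a negative lag that stay within the pulse and lengthen with it go under atypical mixed. Mainly laryngeal bursts that track the light remain laryngeal activation, and I will flag unclear ones. Before declaring that a mouse never swallows, I will check that pulses covered inspiration and early postinspiration.

I will list atypical mice separately. Evidence tying this pattern to expression is thin, so I will count coded slides and examine both totals and side differences.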